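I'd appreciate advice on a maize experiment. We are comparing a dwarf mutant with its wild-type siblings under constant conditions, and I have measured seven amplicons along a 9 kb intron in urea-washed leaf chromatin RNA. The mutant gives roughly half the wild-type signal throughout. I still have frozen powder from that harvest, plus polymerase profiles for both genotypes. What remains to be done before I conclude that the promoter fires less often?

Rule out faster splicing. Slowly degraded lariats may survive the wash, and their 3'-weighted signal can flatten your ratio.

Tile total RNA from that powder, calibrating against genomic DNA. Inspect wild type first. If its signal declines along the intron, lariat degradation outpaces elongation, and a rising mutant/wild-type total ratio suggests slower splicing. If it climbs, that ratio suggests faster splicing.

Fit both fractions' ratios using S(x) = F[(L − x)/v + 1/ks + fx/kd], with position x, intron length L, initiation F, elongation speed v (constrained by your polymerase profiles), splicing rate ks and lariat degradation speed kd. Estimate retention f for chromatin, fixing it at 1 for total RNA.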